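When does finding nothing mean that nothing was there? Microbiologists add EDTA to help a fluorescent probe reach bacterial walls, yet some species that normally bind it then go dark. The treatment possibly removes the surface layers, or metal ions, that binding requires.

Biochemists who capture and wash a myosin motor can miss calmodulin, one of its working partners. It probably lets go during washing, while a tighter partner stays. In both cases, preparation seems to discard the very thing being sought.

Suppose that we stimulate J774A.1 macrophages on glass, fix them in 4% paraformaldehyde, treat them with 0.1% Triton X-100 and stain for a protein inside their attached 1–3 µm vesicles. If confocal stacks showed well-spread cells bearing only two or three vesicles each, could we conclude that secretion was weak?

Here too, a treatment meant to give access comes before the measurement, and such treatments take loosely held material first. Triton corresponds to EDTA, the vesicles to calmodulin, and the well-spread cells to the reassuring tight partner. The count will err low, so it cannot establish weak secretion.

Even fixed vesicles can detach in just 0.01% SDS plus 0.004% Triton. Repeat with 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, wash once gently, and keep later solutions detergent-free. Staining can still remove roughly half the vesicles, so report the new count as a lower bound.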